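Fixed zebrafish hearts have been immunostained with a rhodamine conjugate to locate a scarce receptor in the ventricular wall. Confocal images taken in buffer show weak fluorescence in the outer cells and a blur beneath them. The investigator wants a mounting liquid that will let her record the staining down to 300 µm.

The usual first attempt is RIMS, because matching refractive index reduces scattering. But collected light depends on two factors. Write the background-subtracted signal as S(z) = B × T(z), where B is dye brightness and T is transmission to and from depth z.

RIMS raises T using about 80-88% w/v iohexol. Rhodamine, however, is a xanthene, and its B falls as iohexol rises. Other iodinated contrast agents also lower it. Since T depends on index matching, which other solutes can provide, replacing much of the iohexol should increase the product.

OPTIClear makes that exchange. It contains 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, adjusted to pH 7-8 with HCl. Gently agitate washed hearts in three or more volumes for about six hours at 37 °C, then image in it without delay.

B will probably remain below its buffer value. At the surface T is nearly 1, so S(medium)/S(buffer), at fixed settings, estimates the fraction kept. The tissue evidence is mostly from human brain, so measure this on a spare heart and check contrast at 300 µm.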